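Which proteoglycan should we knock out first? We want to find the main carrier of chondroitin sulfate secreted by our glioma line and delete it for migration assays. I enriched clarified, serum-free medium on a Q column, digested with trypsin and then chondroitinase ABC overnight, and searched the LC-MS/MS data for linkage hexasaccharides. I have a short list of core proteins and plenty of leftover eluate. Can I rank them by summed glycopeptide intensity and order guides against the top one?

Hold the order until you know how much signal your search covered. A Q column enriches DNA and RNA even from clarified, serum-free medium. Both can inhibit chondroitinase, so an overnight digest may contain more octasaccharide remnants than hexasaccharides. Your ranking could rest on a minority of the glycopeptides, with some carriers missing entirely.

Rework the leftover eluate as follows. The first step is the essential one.

1. Desalt it and reserve an untreated control. Digest the rest with benzonase (37 °C, two hours) in 50 mM Tris-HCl at pH 8.0 with 2 mM MgCl2 and 1 mM CaCl2.
2. If a pilot digest shows abundant nonsulfated oligosaccharides, match their fragment spectra against hyaluronan and chondroitin standards. If they are hyaluronan, add Streptomyces hyaluronidase at 300 mU per 20 µg of glycosaminoglycan every hour for four hours, then leave overnight. Competition from hyaluronan is the less certain problem.
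3. Inactivate by heating and wash the fragments away on an ultrafilter. Only afterward do your trypsin and chondroitinase digestions.
4. Search serine for 993.2809 + 379.1115n + 79.9568s Da, where n is zero to four extra disaccharides and s is the sulfate count. Permit sialic acid (291.0954 Da), then prune the list using spectra you have verified. You can do this on your old files today.
5. Total each remnant size over charge states, adducts and sulfate losses in both aliquots. With thorough cleanup, hexasaccharides can make up roughly nine tenths of linkage signal.
6. Examine the released sugars in negative mode at m/z 458.06. Singly charged ions are monosulfated disaccharides, and doubly charged ions are disulfated tetrasaccharides. Digestion is nearly finished when tetrasaccharides are under about 1% of products and nothing longer remains.

The evidence across cell types and proteases is thin, so let your control show how much this matters here. Then rank candidates from the complete digest, treating intensity as a rough guide because peptides ionize differently.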